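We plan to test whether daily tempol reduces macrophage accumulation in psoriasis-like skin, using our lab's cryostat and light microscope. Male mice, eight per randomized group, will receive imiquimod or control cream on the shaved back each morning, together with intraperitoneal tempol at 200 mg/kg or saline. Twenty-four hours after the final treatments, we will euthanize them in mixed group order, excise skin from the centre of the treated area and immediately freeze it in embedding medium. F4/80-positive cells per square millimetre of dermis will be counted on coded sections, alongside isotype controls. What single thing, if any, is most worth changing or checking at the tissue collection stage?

I need the collected skin to represent the treatment, retain its F4/80 and present comparable dermis in every group. Sampling the centre avoids unevenly dosed margins, and mixed euthanasia order spreads time-of-day effects across groups. Tempol will have largely cleared by twenty-four hours, but a macrophage infiltrate turns over across days, so that interval doesn't worry me.

Should I fix before freezing? Fixation and sucrose would improve morphology, but F4/80 stains well in fresh-frozen sections fixed on the slide, and thin skin freezes quickly. I see little to gain.

The assumption I trust least is that all samples will sit alike in the mould. Imiquimod makes skin thick and stiff, whereas healthier skin is thin and curls. If tempol reduces thickening, its samples could fold more and be cut tangentially. Macrophages are unevenly distributed with depth, so sections passing mainly through a sparse layer could suggest a reduction even if their numbers were unchanged. Neither coding nor isotype controls would correct that.

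How far can that mechanism go? A modest tilt enlarges the dermal area and the cell count roughly together, leaving density little affected. Serious bias needs curling bad enough to lose layers or obscure the dermal boundaries. I would see that under the microscope, but by then a folded specimen could not be flattened without thawing it. It is a small risk, and one that ordinary careful embedding prevents.

I would go ahead with the collection as planned, checking only that each piece is flat and standing on edge as it freezes, so that sections pass through the full depth of the dermis.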